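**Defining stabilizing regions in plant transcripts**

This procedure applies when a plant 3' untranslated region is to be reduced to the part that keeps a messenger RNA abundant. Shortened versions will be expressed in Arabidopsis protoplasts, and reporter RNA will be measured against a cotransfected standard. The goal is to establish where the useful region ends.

A map that ends at the first few failures could label spare RNA as essential.

1. Go two or three cuts further, once removing the entire nearby predicted structure. Deeper cuts restore a retroviral stability element's activity in chicken cells, which makes the possibility worth checking in plants.
2. Include replicates and both full-length and insert-free controls, so that recovery is recognizable.
3. Record the shortest active version as the boundary, since whatever it lacks is unnecessary here.
4. Because position can matter, retain the flanks when cloning into another cassette.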